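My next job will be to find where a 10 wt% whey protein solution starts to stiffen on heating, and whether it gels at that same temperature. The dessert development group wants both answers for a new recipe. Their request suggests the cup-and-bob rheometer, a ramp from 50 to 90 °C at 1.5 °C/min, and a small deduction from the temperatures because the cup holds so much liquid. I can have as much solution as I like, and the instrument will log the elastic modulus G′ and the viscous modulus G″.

A single quick ramp with a deduction could give them an onset that I had adjusted in the wrong direction. With 5.5 wt% atactic poly(N-isopropylacrylamide) in water, a cup-and-bob run at 1–2 °C/min puts the G′ upturn at a lower recorded temperature than a slow run does. Not all labs get the same result, and whey might shift either way. If it shifts downward too, the deduction would enlarge the error, so I need to measure the direction myself.

First I'll find a strain in the linear range, where the moduli don't depend on strain. I'll fix that strain, the frequency and my rule for reading the onset, and cover the sample against evaporation.

Next comes the part that matters most. I'll run one ramp at 0.2 °C/min and one at 1.5 °C/min, then repeat both to see the scatter. Every run gets unheated solution, since a cooked portion is no longer the same material.

If the onsets match within scatter and the features I need survive, 1.5 °C/min will do. Otherwise I'll slow down until the onset stops moving and any lost features return. If there is a shift, a thermocouple in the liquid will tell me whether a temperature offset accounts for it.

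The gel question needs its own measurement, because a rise in G′ need not mean a gel. In frequency sweeps at fixed temperatures, I'll look for the point where the phase angle δ, given by tan δ = G″/G′, is independent of frequency. There I'll calculate n = 2δ/π, with δ in radians. On the ramp, the gel point is where G′/cos(nπ/2) crosses G″/sin(nπ/2). I'll describe the upturn as preceding gelation only if it falls below that crossing.

I'll book the four ramps first, leave out the deduction, and quote both temperatures with the heating rate I settle on.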